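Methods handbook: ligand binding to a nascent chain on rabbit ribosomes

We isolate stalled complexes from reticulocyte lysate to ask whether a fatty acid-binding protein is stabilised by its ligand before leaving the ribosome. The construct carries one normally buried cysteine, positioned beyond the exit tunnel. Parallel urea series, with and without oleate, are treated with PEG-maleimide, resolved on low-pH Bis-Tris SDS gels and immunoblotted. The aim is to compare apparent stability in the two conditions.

Include an RNase A control at each urea concentration, and let it guide band assignment before comparing conditions. A chain joined to tRNA can travel faster through these gels after exposure to intermediate urea concentrations, SDS notwithstanding. This probably extends to rabbit complexes, but the evidence is limited to one protein system and the cause is unresolved.

1. Run both series without PEG-maleimide. Note how far the peptidyl-tRNA drops, over which concentrations, and whether it returns at high urea. With no label present, movement cannot be confused with PEG attachment.
2. Digest a portion of each sample with RNase A after incubation and run it next to the original. Uniform migration at the free-chain position shows that the drop requires tRNA, so it should not be taken for unfolding, clipping by lysate proteases or release. Otherwise, examine digestion efficiency, proteolysis and gel distortion.
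3. Equilibrate fresh samples for at least two hours at 10 °C, then give them ten minutes with 2 mM PEG-maleimide. Add excess DTT so that labelling stops before SDS exposes every cysteine.
4. Fit the boxes to each lane, confirming that the species are separate. Boxes at a constant height can lose signal and invent or hide a ligand effect.
5. Calculate f = labelled/(labelled + unlabelled) within the linear detection range, since saturated bands bias the fraction.
6. Restrict the data to concentrations at which ribosomes stay assembled. About 3 M is the usual ceiling, but check rabbit ribosomes by sedimentation, as they may dissociate sooner. Persistent peptidyl-tRNA is no proof of assembly.
7. Fit f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT], for folded baseline a, amplitude b and midpoint C. The short range constrains the denaturant dependence m poorly, so assume the isolated protein's value. Compare the apparent unfolding free energies, mC, with and without oleate.
8. Confirm that labelling matches circular dichroism for the isolated protein and that a very long linker gives nearly the same stability. This tests whether the assay really reports folding.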